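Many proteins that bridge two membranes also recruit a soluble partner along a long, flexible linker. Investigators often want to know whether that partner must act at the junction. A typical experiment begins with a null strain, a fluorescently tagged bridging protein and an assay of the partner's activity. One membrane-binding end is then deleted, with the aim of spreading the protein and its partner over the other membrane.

Deleting an anchor may cost the cell its functional protein. Tagged yeast Ist2 lacking its plasma-membrane-binding end mislocalizes and appears to aggregate, even from its native promoter. Another anchor rescues it, so its disordered linker seems to require attachment at both ends. To relocate a partner, consider grafting just the binding region, with a spacer, onto a well-behaved resident of the target membrane. This proposal is untested, the evidence covers one tether, and findings elsewhere are mixed. Image graft and truncation alongside the intact protein and an organelle marker before interpreting activity.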